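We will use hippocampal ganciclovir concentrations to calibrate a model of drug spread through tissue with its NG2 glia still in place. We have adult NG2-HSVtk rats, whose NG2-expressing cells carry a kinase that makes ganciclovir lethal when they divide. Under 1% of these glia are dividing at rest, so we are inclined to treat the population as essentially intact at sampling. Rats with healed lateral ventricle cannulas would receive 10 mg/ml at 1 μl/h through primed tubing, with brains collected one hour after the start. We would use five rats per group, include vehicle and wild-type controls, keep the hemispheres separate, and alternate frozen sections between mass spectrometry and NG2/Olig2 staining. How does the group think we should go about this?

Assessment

The figure of under 1% dividing is only a snapshot, so can I rely on it? When NG2 glia die, their neighbours divide to replace them, which would make those cells vulnerable too. Over days of infusion, that cycle could deplete much of the population, though results on this differ between labs. Here, though, the brains are collected at one hour. Ganciclovir must reach the hippocampus, be phosphorylated, enter replicating DNA and trigger death, which takes many hours or longer. Replacement divisions come later still. Even losing every currently dividing cell would leave over 99%.

What about the kinase in resting cells? It phosphorylates ganciclovir whether or not they divide, and the charged products are retained, so it could remove some freely diffusing drug. NG2 glia occupy a small fraction of the tissue, and I expect a limited effect within an hour. More importantly, wild-type rats are already included, so substantial trapping should show up as a difference between genotypes in the measured concentrations.

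Could the infusion itself disturb the tissue? The total is 1 μl containing 10 μg, or about 40 nanomoles. A rat makes roughly 2 μl of cerebrospinal fluid per minute, so the pump adds around 1% to normal flow, too little to drive appreciable extra convection. Ganciclovir sodium solutions are alkaline, but an hour's fluid production supplies about 3,000 nanomoles of bicarbonate buffer, far more than the added base. Priming also means that dead volume will not swallow this small dose.

Might the cannula have provoked enough proliferation to change my estimate? Injury does stimulate NG2 glia, but the tracks have healed, and any remaining dividing cells would still have too little time to die. The alternating stained sections will show the population right beside the tissue being measured, and separate hemispheres preserve any asymmetry from the infusion.

I am confident that the NG2 population can be treated as essentially intact at one hour. The group should run the experiment as planned, with the controls and sampling already described.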